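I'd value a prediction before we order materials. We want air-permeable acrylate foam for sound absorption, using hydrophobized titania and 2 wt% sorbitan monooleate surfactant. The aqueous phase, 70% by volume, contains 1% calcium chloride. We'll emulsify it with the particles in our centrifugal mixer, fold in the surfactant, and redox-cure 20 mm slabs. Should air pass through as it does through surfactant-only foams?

Most people would ask about droplets coarsening by Ostwald ripening, but your dissolved salt already limits that.

My question is whether the minor stabilizer has anywhere to go. When solids have occupied an interface and no more is being made, a dilute additive probably gains little access to it. Titania would have first claim on your droplets, leaving the surfactant unable to promote windows in the walls. The slabs could look excellent yet block air, and you might write off titania unnecessarily.

I am extrapolating from hydroxyapatite foams, and other groups' results are inconsistent, so test this in small cups first.

Mix the surfactant with an equal weight of monomer from the formulation. Add the water in three lots, with the surfactant going in directly before lot three, which should supply new interface. Shake by hand or on a slow reciprocating mixer, because a centrifugal machine that handles surfactant emulsions well may fail with particles. Compare this with addition at the end and at the beginning, all at 2%, bearing in mind that the premixed cup may separate. Choose the order by airflow and by windows seen under the electron microscope.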